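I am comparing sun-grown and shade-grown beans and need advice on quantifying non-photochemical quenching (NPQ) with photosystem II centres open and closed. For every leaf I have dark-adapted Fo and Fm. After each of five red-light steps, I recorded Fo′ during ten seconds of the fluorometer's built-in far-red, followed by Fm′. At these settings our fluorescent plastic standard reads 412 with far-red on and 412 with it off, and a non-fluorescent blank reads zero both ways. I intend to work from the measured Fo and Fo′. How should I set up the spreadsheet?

You can use the measured values as you intend. The concern with this protocol is that, on some instruments, the internal far-red makes the measuring light slightly stronger. That lifts Fo′ towards Fo and makes open-centre quenching look too weak. Your plastic standard gives the same signal either way at your working settings, and the blank shows no offset. The effect is therefore absent, and your far-red readings need no rescaling.

First, give each leaf and light step its own row, with columns for growth condition, intensity, Fo, Fm, Fo′ and Fm′. Make sure you import the recorded Fo′. Some software also offers a value calculated from Fm′, which builds in equal quenching for the two states you want to compare.

Second, add a column for the photosystem I background and subtract it from all four signals, holding it constant within each leaf. Use a measurement for your detection band if one is available. Otherwise, start at 30% of Fo and make the percentage adjustable. Neglecting this background biases NPQ downwards.

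Third, use the net signals to fill a column with NPQopen = (Fo/Fo′ − 1) × Fm/Fo. Check this cell carefully, because dropping the multiplier shrinks the result by a factor of five or more in healthy leaves.

Fourth, add NPQclosed = Fm/Fm′ − 1 and the ratio NPQopen/NPQclosed. Expect that ratio to be noisy at the dimmest step, where both quantities are small.

Fifth, summarise the sun and shade groups at each intensity, with plants as the replicates. Move the photosystem I percentage up and down, separately for each group, to see whether your conclusion depends on it.

Finally, describe the values as quenching present after ten seconds of reopening, since a portion may relax in that interval. Include the standard and blank readings in your methods.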